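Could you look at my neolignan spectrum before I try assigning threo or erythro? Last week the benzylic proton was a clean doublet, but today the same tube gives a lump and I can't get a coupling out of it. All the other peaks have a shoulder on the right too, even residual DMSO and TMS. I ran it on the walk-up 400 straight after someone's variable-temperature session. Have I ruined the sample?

Your sample is almost certainly fine. A shoulder on the same side of every peak, including DMSO and TMS, means poor shimming, since decomposition wouldn't distort those lines. Most likely the probe was still settling after the variable-temperature session, or you inherited its shims.

1. Check that the probe is back at its usual temperature and stable. Allow 20 to 30 minutes after a big excursion, then five minutes with your tube inside.
2. While you wait, check that you have about 0.6 mL of clear liquid, fully thawed and mixed, since DMSO freezes at around 18 °C. Filter out any solids, wipe the tube and reset its depth.
3. Load the standard shim file, lock, tune and run gradient shimming. If the walk-up software won't let you, ask the manager to restore the shims.
4. Take a few scans. TMS should be symmetrical and about 1 Hz wide or less at half height, and DMSO should be a resolved quintet.

If the shoulders persist, run the facility's reference sample. If that looks bad too, report it and use another instrument. If it looks good, move your solution to a fresh tube.

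Should everything sharpen except the benzylic proton, suspect coupling to the exchanging OH, which can change as DMSO takes up water. A drop of D2O will remove it.

For the threo/erythro assignment itself, I'd use CDCl3 if your compound dissolves. Assuming it is an 8-O-4′ neolignan, H-7/H-8 is typically about 3 to 5 Hz for erythro and 7 to 9 Hz for threo there. DMSO disrupts the internal hydrogen bond behind that difference, so even a clean doublet can mislead you. Use a fresh portion or dilute this one with water and freeze-dry it, and pass the CDCl3 through basic alumina first to remove acid. Then compare with published values for a close analogue in the same solvent.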